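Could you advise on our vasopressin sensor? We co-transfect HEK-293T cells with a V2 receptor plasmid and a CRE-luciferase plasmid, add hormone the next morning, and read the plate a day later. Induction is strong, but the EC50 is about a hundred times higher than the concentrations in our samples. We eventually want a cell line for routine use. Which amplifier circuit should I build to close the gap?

Hold off on the amplifier. Transient co-transfection can make a sensor look over a hundredfold less sensitive than its stable version, probably because plasmid copy numbers vary widely between cells. Adjusting DNA doses leaves that variation in place.

Integrate V2 using a selectable Sleeping Beauty transposon and select for about ten days. Transfect the reporter into that pool, then measure EC50 from 1 pM to 10 µM beside your current setup. Evidence for the shift is narrow, so yours needs measuring. Amplify only if stable cells still miss your sample range.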